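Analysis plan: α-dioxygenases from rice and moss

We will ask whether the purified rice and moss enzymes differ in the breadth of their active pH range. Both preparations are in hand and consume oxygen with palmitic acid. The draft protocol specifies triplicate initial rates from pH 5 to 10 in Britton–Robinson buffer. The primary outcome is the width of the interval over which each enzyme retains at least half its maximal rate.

Britton–Robinson buffer contains phosphate, which can strongly depress α-dioxygenase activity. The loss may vary with both pH and homologue, so a difference in width could merely reflect unequal buffer sensitivity, even after scaling to each maximum.

The primary analysis will therefore use rates in individual 0.1 M buffers: acetate at pH 5–6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Temperature, substrate and detergent will be fixed, and pH will be verified before and after reactions. We will not substitute PIPES, HEPES or MOPS, which may also inhibit.

Evidence across this family is sparse, so each enzyme will have its own controls. We will calculate the glycine-to-Tris rate ratio at pH 9 and the mixture-to-single-buffer ratio at every pH. A departure from one beyond replicate scatter will count as a buffer effect. Mixture data will be admitted only if they agree throughout.

Series will be plotted by buffer without averaging overlaps. Any narrow peak will require confirmation in another buffer. Acidic boundaries will be reported as provisional because palmitic acid dissolves poorly there.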